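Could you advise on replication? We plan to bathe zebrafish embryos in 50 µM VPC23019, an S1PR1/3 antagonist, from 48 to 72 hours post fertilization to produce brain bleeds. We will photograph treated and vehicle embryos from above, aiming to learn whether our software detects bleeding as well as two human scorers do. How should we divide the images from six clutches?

A mammalian subtype label on a drug bound for fish gives me pause, since selectivity can change between species, possibly through differences in receptors or uptake. Indeed, at your dose VPC23019 appears to block zebrafish S1pr1, S1pr2, S1pr3a and S1pr5a. Anyone blaming the bleeds on one subtype would need an antagonist chosen by which receptors' overexpression phenotypes it rescues.

Your conclusion, however, names no receptor. Software and scorers see the same blood, whatever released it, so use the treatment as planned. Tune on three clutches and test on the other three, with vehicle embryos in both sets. Blind the scorers, and report sensitivity and specificity against their consensus for each test clutch.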